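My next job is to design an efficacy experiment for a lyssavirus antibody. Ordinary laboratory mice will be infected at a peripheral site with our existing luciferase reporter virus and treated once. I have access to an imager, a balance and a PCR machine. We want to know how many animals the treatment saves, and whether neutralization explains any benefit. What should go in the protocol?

The usual design stops when the untreated mice die, which risks counting postponed deaths as cures. With some lyssaviruses, treated mice can look healthy and have clear brain scans while virus replicates at the inoculation site. It can surge in the brain two to three weeks after dosing, and at least one rabies strain occasionally kills five to ten weeks after infection. Other regimens give lasting survival. Since laboratories disagree, I need to see what ours does.

I will run untreated, early-dosed and later-dosed groups. From day three after infection, I will image the inoculation site, spine and brain three times weekly for two weeks, then weekly until every site is negative at least twice running. Weighing and clinical scoring will continue to about day 100, with humane endpoints throughout.

For each dosing time, I will set survival at the last control death beside final survival. Earlier treatment should do better, so I would repeat a reversed result with larger groups before believing it.

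Any mouse that declines late gets quantitative RT-PCR on its brain. Healthy survivors can carry a little viral RNA, so I will call it delayed disease when the load resembles that of sick controls. If none declines, I can report durable protection for that regimen and period. Before claiming clearance I must also assay survivors' brains, because imaging misses small burdens. That test is terminal and comes last, and a positive would not prove infectious virus or a coming relapse.

As for mechanism, there is an antibody known to give lasting control only when adaptive immunity is present. To credit neutralization alone, I need treated mice lacking adaptive immunity and an Fc-disabled antibody that neutralizes equally well. I will add both arms and write the protocol for 100 days.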